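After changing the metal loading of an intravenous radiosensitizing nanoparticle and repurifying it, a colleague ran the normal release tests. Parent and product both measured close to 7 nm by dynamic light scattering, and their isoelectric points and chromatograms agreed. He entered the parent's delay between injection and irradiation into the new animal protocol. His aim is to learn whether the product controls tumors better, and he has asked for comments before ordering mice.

A result from this protocol could attribute to the new metal an effect of irradiating while the product is still circulating. It could also come with avoidable injury to normal tissue. Kidney filtration drops sharply around 6–8 nm, and repurification may strip out the smallest particles. Because scattering scales with the sixth power of diameter, a shift of 1–2 nm can pass unnoticed. Agreement in the other release tests does not show equal pharmacokinetics either.

I would leave the delay blank and begin with Taylor dispersion analysis of both materials in one session, detected by ICP-MS. He should resolve particles and fragments with a sum of Gaussians, then obtain each diffusion coefficient as D = r²t/(24σ²). Here r is the capillary radius, t the mean elution time and σ² the temporal variance. With thermal energy kT and viscosity η, diameter equals kT/(3πηD).

The essential addition, however that turns out, is fresh biodistribution for both materials in his tumor model at the therapeutic dose. Sampling should cover the old delay, 1, 4 and 24 hours and 7 days, with three or more animals per material and time. Every metal should be quantified in blood, tumor, kidney, liver, spleen and tissues the beam will cross.

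For each material, he should select a delay at which blood and surrounding tissue have largely emptied and the tumor remains well loaded. The tumor maximum alone cannot identify it. If clearance occurs in a sampling gap, that gap needs more points.

He should also check that tissue metal ratios match the injectate, which suggests but cannot prove stability, and examine liver enzymes and sections if hepatic uptake increases. Should the delays differ, the efficacy comparison needs matched-interval arms too.

Support for this concern is limited and the size mechanism unconfirmed. His measurements may well justify the original delay.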